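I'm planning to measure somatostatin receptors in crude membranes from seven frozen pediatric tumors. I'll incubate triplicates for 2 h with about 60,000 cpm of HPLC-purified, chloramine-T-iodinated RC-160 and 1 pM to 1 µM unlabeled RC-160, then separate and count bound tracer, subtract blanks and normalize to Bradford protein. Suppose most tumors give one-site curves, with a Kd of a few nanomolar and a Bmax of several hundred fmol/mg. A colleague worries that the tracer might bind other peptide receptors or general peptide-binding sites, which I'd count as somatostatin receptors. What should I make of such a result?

Competition between labeled and unlabeled RC-160 counts any saturable site that recognizes the peptide, so the identity of the site rests on its affinity and the ligand's selectivity. General adsorption to lipid, protein or filters can be substantial for this hydrophobic peptide. However, such binding is usually weak and of high capacity, so it persists at 1 µM competitor and is subtracted. It would not ordinarily produce a single nanomolar transition.

Another receptor is a fairer concern, because RC-160 also interacts with neurokinin-1 receptors, and related analogs bind opioid receptors. These interactions are considerably weaker than binding to its preferred somatostatin receptors. The tracer amounts to roughly 15 to 20 fmol, or around 0.1 nM in a typical assay volume, and at that concentration each site contributes in proportion to Bmax divided by Kd. A site with a hundredfold weaker affinity would need tens of pmol/mg to match the proposed signal, which is implausible for a native peptide receptor. It would also add a second, low-affinity phase to the curve.

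Chloramine-T can oxidize the peptide's tryptophans, and iodination can shift its affinity. HPLC purification should remove most damaged and unlabeled material. With tracer well below its Kd, the displacement midpoint mainly reflects the affinity of unlabeled RC-160, so a modest mismatch would scale the Bmax estimate without creating a high-affinity site.

The result would therefore be good evidence that most of these tumors contain somatostatin receptors, at roughly several hundred fmol/mg of membrane protein. These would be the RC-160-preferring subtypes, chiefly 2 and possibly 5, which the assay cannot separate, while subtype 1 in particular would be largely missed. Displacement by somatostatin-14, but not by substance P, would answer the colleague directly, and it is likely to confirm this reading.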